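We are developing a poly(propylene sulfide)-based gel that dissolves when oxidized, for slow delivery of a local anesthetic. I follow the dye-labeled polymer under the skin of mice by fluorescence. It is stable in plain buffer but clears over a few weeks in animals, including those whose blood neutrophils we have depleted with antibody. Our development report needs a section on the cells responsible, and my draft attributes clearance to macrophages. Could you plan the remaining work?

Change the draft to say that depletion of circulating neutrophils had little effect and leaves their role open. The few that escape an antibody can keep entering an implant and might oxidize it at nearly full speed. The third and fourth steps below will tell you the most.

1. Express every signal as a percentage of that implant's early reading. Record when it reaches half, and how long it stays flat beforehand.
2. Recover gels on about day 1 and near the control half-life. Count cells, staining for Ly6G intracellularly, and divide the depleted group's counts by the controls'. Depletion may weaken with time, and even a low residual fraction could suffice. If you try clodronate, verify macrophage loss in the gel itself, since blood monocytes are a poor guide.
3. Remove the oxidative burst by using gp91phox-deficient mice, with wild types matched for sex and background. Keep imaging for at least twice the normal clearance time. If the burst drives clearance, the gels should linger. Persistence in NSG mice would be weaker evidence, given their many immune defects.
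4. Irradiate another group, transplant stem cells, and implant the gel. Allow for a plateau of a few weeks. Take explants during it and at the first decline, to learn whether loss begins when neutrophils arrive.
5. Place a hydrolyzing gel, such as oxidized alginate, in irradiated and healthy mice. Equal rates argue against irradiation simply slowing the clearance of any material.

If the oxidase defect halts clearance and loss resumes with neutrophil recovery, report that the findings support a key role for functional neutrophils. Macrophages are also affected by these interventions, so a stronger claim needs deletion confined to neutrophils or rescue with normal ones.

This reasoning rests on limited evidence from subcutaneous hyaluronic acid. Your polymer may respond to different oxidants, and step 3 will show whether it shares that dependence on the burst.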